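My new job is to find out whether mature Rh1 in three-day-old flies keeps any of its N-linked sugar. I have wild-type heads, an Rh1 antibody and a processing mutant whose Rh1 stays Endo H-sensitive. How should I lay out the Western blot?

I need two references, because matching a PNGase F band could hide one sugar. Endo H-treated Rh1 can sit slightly higher, likely through its leftover GlcNAc, though PNGase F's asparagine-to-aspartate change might explain it.

I'll digest mutant extract fully with each enzyme, equalize the buffers and load duplicate sets: untreated, each digest, and both stopped digests mixed. That mixed lane decides things. If it reproducibly gives two bands, I'll compare wild-type Rh1, with and without each enzyme, against both references. Otherwise, I'll improve the separation before interpreting any match.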